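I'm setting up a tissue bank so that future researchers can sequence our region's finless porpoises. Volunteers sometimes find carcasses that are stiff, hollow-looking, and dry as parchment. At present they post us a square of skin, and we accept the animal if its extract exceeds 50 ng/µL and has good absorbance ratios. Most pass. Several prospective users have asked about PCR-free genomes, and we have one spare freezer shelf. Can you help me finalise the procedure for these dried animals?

Your acceptance rule could admit fragmented skin DNA while excluding better material. Concentration hardly predicts integrity, and in mummified small cetaceans the exposed skin may be more degraded than the low-yielding muscle beneath it. I would make these changes.

1. Give the spare shelf to muscle. Have trained collectors cut deep into the back, below and behind the dorsal fin, and freeze the bagged tissue at −20 °C. They should add no ethanol.
2. Bank several portions per porpoise, because users may need repeated extractions to obtain enough DNA.
3. Continue storing skin, in 96% ethanol, for projects that mainly need quantity.
4. Replace the single cutoff with separate records of electrophoretic integrity, total yield, and purity. Do not fail extracts under about 20 ng/µL on absorbance ratios, which are untrustworthy there.
5. Ask users to verify the porpoise fraction with a small sequencing run.

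This advice rests on limited dolphin evidence, and not every lab sees the same pattern. Compare fragment sizes in paired tissues from your first few porpoises before making it permanent.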